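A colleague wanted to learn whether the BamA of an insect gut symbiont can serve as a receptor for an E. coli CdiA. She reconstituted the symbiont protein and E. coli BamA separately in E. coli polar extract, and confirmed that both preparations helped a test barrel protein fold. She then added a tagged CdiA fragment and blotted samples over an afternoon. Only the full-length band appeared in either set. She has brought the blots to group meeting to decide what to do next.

The usual first move would be to purify fresh CdiA or add more receptor. Neither is likely to help, because polar extract does not support detectable cleavage even with the proper receptor. Her folding control shows that BamA is active as a catalyst. CdiA appears to need it only for docking, after which insertion depends on the surrounding lipid. These blots therefore cannot rule out the symbiont protein as a receptor.

She should repeat the experiment in DMPC, which outperforms the shorter saturated phosphatidylcholines. Longer-chain or unsaturated PC would probably leave her with blank results again. She needs three preparations, containing E. coli BamA, symbiont BamA or no protein. Each should receive 1 µM CdiA for four hours at a stable 25 °C, with receptor at about 2.5 µM where present, and be scored as cleaved/(cleaved + uncleaved).

Receptor-free cleavage should be near one part in ten, well below the E. coli positive control. The best lipid for the symbiont protein is unknown, so if it stays at background she should try other chain lengths and headgroups, each with an empty control.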